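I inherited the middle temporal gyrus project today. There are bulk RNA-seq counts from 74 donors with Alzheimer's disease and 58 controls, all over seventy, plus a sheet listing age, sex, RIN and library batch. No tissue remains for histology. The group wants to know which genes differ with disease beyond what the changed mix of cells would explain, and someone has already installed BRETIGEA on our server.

Using all six of its cell types is tempting, but getting a score doesn't mean I've measured anything. Its oligodendrocyte progenitor (OPC) markers hardly covary in tissue like this, so different subsets rank donors differently. I'll plan on five types and verify that choice.

First I need the median pairwise Pearson correlation among each type's top 100 markers. Roughly 0.4 upward is usable and around 0.1 is suspect, though neither is a validated cutoff. Then I'll score 100 random draws of 50 markers from each top 500, using 25 of 250 for OPCs, and correlate the runs. Anything failing both checks goes. I mustn't substitute score-versus-marker correlations, which are circular, or nested lists, whose shared genes flatter stability.

Assuming only OPCs fail, I'll use SVD scores and fit expression with no prior covariate correction:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`

I expect lower neuronal and higher microglial scores in cases. I'll also run the unadjusted model for comparison, remembering that neither fit tells me which cells changed their expression.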